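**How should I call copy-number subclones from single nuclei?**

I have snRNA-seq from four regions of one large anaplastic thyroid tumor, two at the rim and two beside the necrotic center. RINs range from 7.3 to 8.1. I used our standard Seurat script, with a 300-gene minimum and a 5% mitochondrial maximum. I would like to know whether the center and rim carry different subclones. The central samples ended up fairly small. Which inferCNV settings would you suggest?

**Best answer:** Tumor tissue that was dying in the body can produce nuclear profiles rich in mitochondrial reads even when its RNA is good, and these can include much of the malignant compartment. Your script may have deleted most of the central nuclei, so a shared subclone could look exclusive to the rim. No inferCNV setting can repair that. Return to the raw counts.

1. Confirm a RIN of at least 7 per block, as you have, and reserve adjacent sections.
2. Correct ambient RNA and remove doublets. Start with floors of 500 UMIs and 300 genes, adjusting for each library.
3. Calculate 100 × mitochondrial UMIs / total UMIs and **exclude only nuclei above about 50%**. This change matters most. Tabulate by region what 5%, 10% and 20% would cost.
4. Apply SCTransform, regressing out that percentage, and cluster. View the data unintegrated first, since integration can erase real differences.
5. If a mitochondria-rich cluster persists, label and subcluster it. Check lineage, proliferation and inferred copy number, because it may mix cancer cells with immune and stromal cells.
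6. Establish where the death happened. Good integrity and adequate counts argue against degradation. Cleaved caspase-3 staining, or a sharply bounded mitochondria-rich area in spatial transcriptomics, is more convincing because neither requires isolating nuclei.
7. Keep the populations this evidence supports, and discard low-complexity clusters without a recognizable lineage.

Now call subclones among the malignant nuclei, using confidently nonmalignant nuclei as the reference. Run the analysis both including and excluding the mitochondria-rich group, and flag any regional difference that depends on that choice.

The 50% figure is a working precedent with limited validation, so rely on your own sections to check it. If high fractions track bad preparations rather than dying tissue, a tight cutoff is still reasonable.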